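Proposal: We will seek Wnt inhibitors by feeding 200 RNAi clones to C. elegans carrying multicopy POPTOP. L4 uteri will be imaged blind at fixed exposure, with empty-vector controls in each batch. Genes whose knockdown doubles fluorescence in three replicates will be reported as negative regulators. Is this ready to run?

Review: The design equates a synthetic target's output with pathway strength. Such a target may instead track the amount of its transcription factor, and replication would faithfully repeat the error.

In this tissue, POPTOP can rise with nuclear POP-1, which signaling normally lowers. Loss of the activator LIT-1 can brighten it two- to threefold, enough to pass your threshold for a negative regulator.

Please revise before starting, because brightening cannot establish that a gene inhibits Wnt signaling. Reports from other groups conflict, so check your strain with a temperature-sensitive lit-1 mutant shifted for the final day. Describe hits only as raising the reporter. Then image GFP::POP-1 in the uterus and count seam cells, normally 16 per side, after maternal RNAi. Excess nuclear POP-1 with fewer cells points toward a possible activator. Assign roles only where localization and fate support them.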